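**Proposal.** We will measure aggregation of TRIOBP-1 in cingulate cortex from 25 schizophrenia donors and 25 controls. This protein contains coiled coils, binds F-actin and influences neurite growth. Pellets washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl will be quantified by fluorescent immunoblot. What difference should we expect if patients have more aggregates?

**Review.** Your target can resist extraction for a healthy reason, and assays of whatever is left over count every protected form. Protease tests of bacterial protein injection share this weakness: protein in engulfed bacteria also escapes digestion, and may explain apparent differences in delivery. Your uninvited contributor is probably actin-bound TRIOBP-1, whose decline could make you reject a correct hypothesis.

You could see a decrease. These pellets may mainly track the functional pool and, on slender evidence, can fall by half where aggregates are more common. Please base the comparison on a stringent series of Triton, dense sucrose, overnight salt with DNase, and 0.5% sarkosyl, since extra sarkosyl alone may not suffice. Include pilot blots demonstrating both removal of actin and retention of a known aggregate.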